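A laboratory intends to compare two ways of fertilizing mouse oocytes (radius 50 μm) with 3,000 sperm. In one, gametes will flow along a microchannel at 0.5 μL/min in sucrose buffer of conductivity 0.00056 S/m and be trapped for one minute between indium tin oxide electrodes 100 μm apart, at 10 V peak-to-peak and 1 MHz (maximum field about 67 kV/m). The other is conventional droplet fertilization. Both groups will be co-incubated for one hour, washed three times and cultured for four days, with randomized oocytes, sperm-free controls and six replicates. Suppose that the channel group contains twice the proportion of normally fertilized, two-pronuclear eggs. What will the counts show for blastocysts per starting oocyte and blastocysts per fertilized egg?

If I imagine this ending with twice the zygotes but no extra blastocysts, the cause would have to be damage that permits fertilization and appears later. Sperm-free controls would miss that, since they test only for activation without sperm.

The field is my first suspect. A steady 67 kV/m across a cell of radius 50 μm would induce about 5 V, easily enough to porate it. But the membrane has to charge through a very poorly conducting buffer, which takes roughly half a millisecond, while the field reverses every half microsecond. Even allowing for capacitive current through the water, I estimate only 10 to 20 mV, against the several hundred needed for poration. The much smaller sperm should also stay well below that threshold.

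Heating looks no more threatening. Conductivity times field squared gives at most about 2.5 million watts per cubic metre, but heat escapes a 100 μm gap in a fraction of a second. I estimate a rise of hundredths of a degree or less, where harm would need degrees.

That leaves the sucrose buffer, which the droplet eggs may never meet. Prolonged time without salts could stress them, but cancelling the gain would require halving the developmental success of eggs that had just fertilized normally. With a brief passage, presumably near isotonic, followed by washing and identical culture, I see little reason to expect that. Extra polyspermy would not explain a failure either, because the doubling refers to two-pronuclear eggs.

I therefore expect the channel group to give about twice as many blastocysts per starting oocyte, and about the same proportion of blastocysts per fertilized egg. For illustration, if 40% versus 20% fertilize and 60% of zygotes develop in each group, the yields would be 24% and 12%. The gain comes from fertilizing more eggs, with each zygote about as likely to develop.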